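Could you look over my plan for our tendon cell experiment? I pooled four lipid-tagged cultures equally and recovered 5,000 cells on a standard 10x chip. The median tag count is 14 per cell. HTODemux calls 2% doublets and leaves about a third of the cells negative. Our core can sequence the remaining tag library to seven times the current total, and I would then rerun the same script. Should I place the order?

Yes, order the reads. Extra depth becomes a concern when tag counts climb from hundreds into thousands per cell, where HTODemux can increasingly mistake singlets for doublets. Your median is 14, and a sevenfold increase brings it to about 100 at most, which is where most callers begin to work well. Sparse counts are the likely reason for your negatives. Merge the two runs, recount the tags and use HTODemux as planned. Expect fewer negatives and roughly 3% called doublets for your loading, then carry on with the singlets.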